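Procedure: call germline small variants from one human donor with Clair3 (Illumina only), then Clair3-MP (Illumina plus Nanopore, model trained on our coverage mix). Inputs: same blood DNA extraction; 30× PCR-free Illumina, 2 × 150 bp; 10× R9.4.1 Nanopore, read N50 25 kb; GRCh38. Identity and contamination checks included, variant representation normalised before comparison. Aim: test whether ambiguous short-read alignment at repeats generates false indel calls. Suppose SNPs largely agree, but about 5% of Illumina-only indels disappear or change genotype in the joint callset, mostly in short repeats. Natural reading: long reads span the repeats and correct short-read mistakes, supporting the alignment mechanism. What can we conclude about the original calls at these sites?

Let's see what could make the two callsets differ. A sample mix-up is covered by the shared extraction and identity checks, and normalisation should remove most cases of one indel written two ways. So the calls probably do change, and the question is which version is right.

Long reads help when a short read can't be placed uniquely or can't reach across a repeat. But these are mostly short repeats. A 150 bp read can cross a 20 bp tract with plenty of flank on both sides, and at 30× we'd expect twenty or so reads to do that. Unless the flanks are themselves repetitive, 25 kb adds little to placement, though it can help with phasing.

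What matters then is counting the repeat units, and here the advantage reverses. PCR-free Illumina is generally accurate at that, whereas length errors in homopolymers and short tandem repeats are a characteristic weakness of R9.4.1. We have only about five Nanopore reads per haplotype, and their errors are partly systematic, so several can agree on the wrong length. That could erase a true indel or change its genotype, though results are mixed on whether adding such reads makes calls worse overall.

Would training on your coverage mix prevent this? It should teach the model to discount Nanopore in repeats, but it doesn't guarantee the right answer in this contested 5%. It also means the model changed along with the data, so some calls could move without any useful long-read evidence. Nor does SNP agreement help, since SNPs depend much less on counting repeated bases. Correcting false indels and damaging true ones would both give your pattern.

So we can conclude that these calls are sensitive to the calling method, but neither that they were false nor that alignment caused the discrepancy. I'd report them as unresolved. Before calling any of them errors, I'd genotype a random subset, alongside some concordant repeat indels, with an independent method validated for repeat length.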